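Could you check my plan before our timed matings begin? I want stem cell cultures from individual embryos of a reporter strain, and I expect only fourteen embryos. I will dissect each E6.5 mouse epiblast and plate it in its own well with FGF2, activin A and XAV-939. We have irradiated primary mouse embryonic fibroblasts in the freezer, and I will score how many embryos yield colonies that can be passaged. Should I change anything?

Your epiblasts come from mice, and primary mouse embryonic fibroblasts (MEFs) are a well-established support for mouse epiblast stem cells. Go ahead with the ones you have.

Feeder type becomes a serious obstacle when chicken blastoderm is grown in FGF2 with WNT inhibitors. Those cells mostly differentiate on MEFs, so they should be started on inactivated STO fibroblasts with IWR-1, XAV-939 and about 4 ng/mL FGF2. Your medium looks similar, but that problem concerns chicken cells and gives you no reason to replace your feeders or lower your FGF2.

Plate the MEFs on gelatin a day ahead. Remove the extraembryonic tissue and visceral endoderm, seed each epiblast separately, and use the concentrations in your standard mouse protocol. Feed daily and passage as small clumps, since these cells survive poorly when fully dissociated.

Report the number of embryos yielding expandable colonies over the number plated. Confirm identity with OCT4, SOX2 and FGF5 expression, check differentiation into the three germ layers, and freeze early stocks as usual.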